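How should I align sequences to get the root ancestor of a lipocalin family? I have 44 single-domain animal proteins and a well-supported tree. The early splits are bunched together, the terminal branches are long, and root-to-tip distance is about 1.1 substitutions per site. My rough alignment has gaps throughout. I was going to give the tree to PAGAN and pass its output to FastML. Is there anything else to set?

Best answer: Data like yours arise when lineages split quickly and then spend ages accumulating substitutions and indels separately. Aligners then struggle to recognize homologous residues. Scattering those across columns appears worse than merging unrelated ones, probably because surplus columns become false ancestral residues.

In such families, even the correct guide tree can worsen PAGAN's root while improving shallower nodes. Clustal Omega shares this unexplained behavior, whereas PRANK benefits throughout.

Use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which tends to recover roots better than phylogeny-aware aligners. Make a second alignment with PRANK, supplying your tree. If you keep PAGAN, let it build its own guide.

Give FastML each untrimmed alignment and your trusted tree, choosing marginal reconstruction and likelihood-based indel inference. Treat differences between the roots as uncertain, and distrust one much longer than the other or than living lipocalins.

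This advice rests on limited simulations. You can check it by simulating sequences on your tree and seeing which pipeline best recovers the known root.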